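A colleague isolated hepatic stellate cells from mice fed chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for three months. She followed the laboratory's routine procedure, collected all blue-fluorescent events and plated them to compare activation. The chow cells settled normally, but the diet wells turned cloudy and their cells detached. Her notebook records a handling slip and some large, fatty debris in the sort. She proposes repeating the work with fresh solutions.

Blaming a handling slip would probably put the fault in the wrong place and waste the next cohort. Cloudiness confined to CDAHFD wells suggests bacteria that were already in the liver, most likely from the gut. Fresh solutions would leave that source untouched.

She should confirm bacteria microscopically and compare saved diet and chow liver by 16S qPCR, since the tissue origin is an inference. In the repeat, everything after the EGTA perfusion should contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, from the enzyme mix through the washes, gradient, staining and sort. The medium needs antibiotics as well, because sterility is not assured. Chow cells should receive the same exposure, as effects on week-long cultures are untested. One mouse per diet and a buffer-only well, examined every day, will show whether she can proceed.

The diseased tissue also needs stronger digestion. She should deliver 50 mL of 375 U/mL collagenase I with 2 U/mL dispase at 6 mL/min, then hold the minced liver at 37°C for 25 minutes. A 15-minute spin at 600 g lets her remove the fat, and a PBS wash before Nycodenz avoids the losses possible with Gey's solution.

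The supposed debris deserves another look. These fibrotic livers yield delicate, hypertrophied cells full of droplets, so she should not assume that all their stellate cells have lost their lipid. Such cells fluoresce green under 488 nm excitation as well as blue under 405 nm. She can separate them with a green gate referenced to chow, using a 100 µm nozzle at 25 psi. Medium side scatter, displayed linearly from the 561 nm laser, favors intact cells, which show distinct droplets under the microscope.

She should finish within the day and count with a hemocytometer. The cells appear stellate but share some macrophage markers, so any claim of purity requires desmin, CD45 and F4/80 co-staining.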